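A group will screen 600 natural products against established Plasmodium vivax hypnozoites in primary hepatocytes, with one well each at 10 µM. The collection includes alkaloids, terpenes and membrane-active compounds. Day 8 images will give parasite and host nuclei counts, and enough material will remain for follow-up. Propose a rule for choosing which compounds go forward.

Model answer: A diverse collection is being judged through a change that the exposed cells must help to bring about. Anything that speeds or slows their contribution can be mistaken for an effect on the target. Calcein brightness in intestinal organoids illustrates this: it is read as poor dye export, yet microbial colonization may increase it by inducing the enzymes that activate the dye.

A hypnozoite count falls only when damaged parasites are cleared, which appears to require healthy hepatocytes. At host-toxic doses they often remain, so inhibition reads low. A rule based on parasite reduction alone could discard selective compounds that were merely overdosed.

The rule needs two routes. Advance nontoxic compounds exceeding about 75% inhibition, scaled between vehicle and 200 nM nigericin. Also retest every compound causing roughly 20% or greater nuclei loss, whatever its parasite count, beginning at 1 and 0.1 µM if capacity is tight. Most of this second group will probably be nonselective. Confirm candidates with about twelve threefold dilutions from 50 µM, in duplicate, and accept only reproducible inhibition at doses without nuclei loss.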